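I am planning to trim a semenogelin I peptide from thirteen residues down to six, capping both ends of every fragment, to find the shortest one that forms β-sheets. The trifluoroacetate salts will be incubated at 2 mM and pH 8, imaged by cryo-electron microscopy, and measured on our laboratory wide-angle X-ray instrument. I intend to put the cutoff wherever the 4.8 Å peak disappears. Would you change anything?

Yes, set the cutoff by infrared. Fragments of about 7–9 residues can form β-sheet fibrils showing a 6 Å peak and no apparent 4.8 Å reflection, so your cutoff could be about three residues too long. Replace trifluoroacetate with chloride to clear the amide I region. Divide each D₂O preparation between same-day infrared and scattering, keeping aggregates in the beam. A strong, narrow band near 1620 cm⁻¹ indicates sheets, though less extended ones can absorb at 1630–1635 cm⁻¹. Take the shortest fragment with both fibrils and a sheet band as your minimum.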